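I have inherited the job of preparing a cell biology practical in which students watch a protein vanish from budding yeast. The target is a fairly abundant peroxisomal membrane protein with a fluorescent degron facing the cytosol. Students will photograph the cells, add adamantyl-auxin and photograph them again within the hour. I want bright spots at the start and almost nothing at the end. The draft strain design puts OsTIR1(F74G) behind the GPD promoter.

I need contrast, and GPD could reduce it at both ends. Too much receptor can dim the spots before treatment and leave them brighter afterwards. I will use ADH1 instead, since its moderate output is sufficient and can clear about 90% of such a protein in half an hour and over 95% in an hour. The penalty is not established for every target, so I will rehearse with both promoters at 0.5 µM adamantyl-auxin. After subtracting untagged background, I will compare starting brightness with a tagged, receptor-free strain, and final brightness with starting brightness.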